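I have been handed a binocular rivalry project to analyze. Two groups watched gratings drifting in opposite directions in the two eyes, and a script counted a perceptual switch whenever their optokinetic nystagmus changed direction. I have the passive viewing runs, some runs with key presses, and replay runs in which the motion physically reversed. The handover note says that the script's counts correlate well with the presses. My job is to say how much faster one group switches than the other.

I should calibrate the script before quoting any difference. Even with a correlation near 0.9, it can overcount slow switchers and undercount fast ones, pulling the groups together. Steady false alarms plus proportional misses would do that.

So I need to fit M = hT + f, where M is the script's rate, T the reference rate, h the fraction detected and f the false detections per minute. I'll include slow and fast observers from both groups. Sloppy presses also flatten the slope, so I'll check it against replay.

Do the groups share h and f, with similar blinking and tracking loss? If so, my difference is (M2 − M1)/h and my ratio is (M2 − f)/(M1 − f). Otherwise I'll apply T = (M − f)/h separately, since unequal errors could even exaggerate the gap.

I'm tempted to shorten the smoothing filter, but I have no reason yet to think brief percepts are the ones being missed.

The evidence for this model is thin, so I'll test it on held-out data. Then I'll bootstrap observers through calibration and comparison and report raw and corrected values, noting that passive viewing may change the coefficients.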